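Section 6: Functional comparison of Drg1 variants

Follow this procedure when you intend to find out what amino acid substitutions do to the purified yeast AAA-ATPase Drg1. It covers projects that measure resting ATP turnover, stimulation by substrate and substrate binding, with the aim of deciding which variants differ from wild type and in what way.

1. Purify every protein, including wild type, both without nucleotide and with 1 mM ADP in all buffers. ADP during purification changes which variants appear defective, even in assays containing ATP.
2. Measure basal activity, stimulated activity, binding and dissociation for both batches. ADP preparations can reveal binding in apparent nonbinders and elevated basal activity in apparently normal variants.
3. Use identically purified wild type as the reference, because ADP purification reduces its binding signal.
4. Write the purification condition beside every phenotype, so that readers know which preparation produced it.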